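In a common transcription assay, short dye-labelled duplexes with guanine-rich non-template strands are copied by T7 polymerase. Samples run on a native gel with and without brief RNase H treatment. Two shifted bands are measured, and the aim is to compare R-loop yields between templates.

Every R-loop is either digested or survives, so lost signal equals total R-loops minus survivors. When the displaced strand forms a stable G-quadruplex, survivors can be plentiful, especially with short loops and mild digestion. Subtraction therefore undercounts templates unequally.

Before digestion, nothing is missing, so use that lane: yield (%) = 100 × (both shifted bands) / total DNA signal.

Confirm that replacing GTP with ITP/GMP removes both bands, 7-deaza-GTP/GMP removes only the slower, and a quadruplex-only marker runs below them. Findings vary between labs, so check survival with digestion time courses.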